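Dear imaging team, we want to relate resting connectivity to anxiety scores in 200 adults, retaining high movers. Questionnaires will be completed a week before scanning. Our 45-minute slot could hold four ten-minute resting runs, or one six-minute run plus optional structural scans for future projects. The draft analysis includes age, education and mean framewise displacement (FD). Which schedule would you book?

Scanner nerves could colour questionnaire answers, but yours are collected well beforehand.

The schedule matters partly because your model treats a many-sided nuisance as one quantity. Its other sides can follow the trait unnoticed, and they can only be removed as well as they are measured.

Anxious participants might fidget in bursts without moving more overall, biasing the association either way. Spectral and persistence measures of motion are noisy in single runs, so a short scan would leave you poorly equipped to find out.

Book the four runs, and go beyond mean FD, which misses reproducible differences in spikiness, spectrum and autocorrelation. We'll compute distributional, wavelet and Hurst features for each trace, average them, standardize across participants, and derive principal components. Test anxiety against features and components, and begin with five components as covariates. Before dismissing motion, use permutation-tested partial least squares to see whether the features predict residual connectivity, and keep adding components until they no longer do.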